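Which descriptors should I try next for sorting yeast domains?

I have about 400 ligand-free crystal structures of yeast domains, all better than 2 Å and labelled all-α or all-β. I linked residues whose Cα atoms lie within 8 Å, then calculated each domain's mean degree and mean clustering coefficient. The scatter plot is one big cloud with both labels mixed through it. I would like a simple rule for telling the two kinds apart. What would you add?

Before adding anything, shorten the 8 Å. At that distance both helices and sheets are full of triangles, so their averages look alike. Near 5.5 Å the same two descriptors separate them, probably because helical contacts two and three residues apart still close triangles while sheets close few.

Rebuild the networks from 5.0 to 8.5 Å, in 0.1 Å steps below 6 Å, keeping chain neighbours. Small steps matter, because by 5.0 Å little but backbone remains and the classes can swap places.

At each cutoff, compute k = 2E/N for E links and N residues. Compute C by averaging 2t/[d(d−1)] over residues, where d counts a residue's neighbours and t the links among them. Fit a logistic regression on k and C, pick the cutoff using training domains, and score each class on families you held out. Report the width of the range that works.

If that range is uncomfortably tight, link only chain neighbours, hydrogen bonds, hydrophobic contacts, salt bridges and disulfides, which tolerates a wider choice of distances. Neither version will sort out mixed α/β or α+β domains.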